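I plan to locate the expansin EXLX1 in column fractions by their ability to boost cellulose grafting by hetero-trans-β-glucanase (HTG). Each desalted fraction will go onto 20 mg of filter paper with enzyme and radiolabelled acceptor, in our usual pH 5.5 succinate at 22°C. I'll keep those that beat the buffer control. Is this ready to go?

You are searching for a helper under conditions where its partner is already at its best, and an activity can go unseen when nothing calls for it. Some mutants of the channel PIEZO1, for example, show no drug response at rest but a clear one when stretched.

Your usual buffer is at HTG's optimum, where it possibly loosens cellulose without assistance. Fractions rich in expansin could look empty and be discarded.

EXLX1 gives no significant boost at pH 5.5, its largest at 4.5 and a moderate one at 6–6.8. First test your column load against matched buffer, in triplicate, at 4.5, 5.5, 6.0 and 6.8. Then screen the fractions at whichever pH separates the two most clearly.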